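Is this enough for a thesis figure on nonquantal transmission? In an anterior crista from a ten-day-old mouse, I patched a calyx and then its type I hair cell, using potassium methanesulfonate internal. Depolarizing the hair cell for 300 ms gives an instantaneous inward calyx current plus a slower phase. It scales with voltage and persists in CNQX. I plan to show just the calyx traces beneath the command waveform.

Best answer: The trace you are leaving out is the one that decides it. If your hair cell seal went, positive steps could be ejecting pipette K+ onto the calyx. That can produce everything you describe, including the CNQX resistance.

Pull up the hair cell current from those exact sweeps, before any leak correction. A good seal earlier in the recording doesn't count. Is the resistance at holding above roughly 100 MΩ? Do ±10 mV steps from −100 mV still charge a membrane capacitance? Do larger steps activate voltage-gated currents and leave tails? If you find only a large, linear current reversing at zero, you have at most shown a calyx responding to applied potassium.

Also measure the calyx jump at each end of the pulse, and fit its slow phase. Equal jumps favor the artifact. So does a time constant within about 10% of the one obtained by stepping the calyx itself +10 mV.

Those numbers are rules of thumb, so give the presynaptic waveform the most weight. If it passes, put it in the figure.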